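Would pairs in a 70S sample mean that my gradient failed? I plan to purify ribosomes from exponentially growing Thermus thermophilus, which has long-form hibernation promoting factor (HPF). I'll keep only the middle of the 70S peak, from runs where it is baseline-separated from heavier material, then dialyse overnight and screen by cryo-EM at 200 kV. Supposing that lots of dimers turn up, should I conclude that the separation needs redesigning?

Best answer: Most people would suspect spillover from the 100S region, but the middle of a baseline-separated peak shouldn't contain enough to explain lots of dimers.

Think about the night between collecting and looking. A purification tells you what you had at that instant, and anything reactive that travels along with it can alter it afterwards. People measuring protein binding meet this with concentrated oxygenated haemoglobin, which can lose its ability to bind a partner during cold overnight dialysis without a reducing agent, probably through oxidants of its own making.

Your fellow traveller would be HPF. The long form is a stable dimer, so one ribosome could carry it through the gradient at 70S and only later attach a second. You'd see fewer monomers than you collected, and could spend weeks fixing a gradient that worked.

That is the probable reason why dialysed 70S fractions from exponential Lactococcus lactis can show so many real 100S dimers. The evidence is limited to that species, so treat your fraction as a possible dimer source and check. Rerun an aliquot after dialysis, and test it for HPF by mass spectrometry or immunoblot. A substantial new 100S peak containing HPF would support pairing after collection. If you need a preparation without dimers, make it from a strain lacking HPF or its C-terminal dimerisation domain.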